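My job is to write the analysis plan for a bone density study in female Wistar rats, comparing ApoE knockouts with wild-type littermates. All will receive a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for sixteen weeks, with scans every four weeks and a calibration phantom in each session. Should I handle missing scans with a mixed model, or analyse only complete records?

Scanner drift is the obvious worry, but the phantom will let me correct for it. What bothers me is that the shared treatment presses on exactly the function that one group lacks. An intake that intact animals dispose of can swamp deficient ones, so records go missing by group, with the worst affected disappearing first.

Here I would be losing the rats that can't clear dietary lipid. Complete records would describe only the hardiest knockouts, and no model could recover a trajectory if none reached week four.

That is possible in male Sprague Dawley ApoE knockouts, where this diet can cause sudden death throughout a group within two weeks, seemingly from pulmonary edema. Wild types tolerate it for months, and lipid overload probably explains the difference. Labs don't all get the same result, and I can't assume it extends to Wistar females, so we need to find out what ours can eat.

Before specifying a model, I'll ask whether chow would serve. If not, I'll request at least four weeks on a milder diet for a few of our female knockouts, with breathing checked twice daily and lipids measured at baseline, day five and weekly. Edema or emboli in any casualty will disqualify it. If it passes, I'll specify the mixed model and report any later deaths by genotype.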